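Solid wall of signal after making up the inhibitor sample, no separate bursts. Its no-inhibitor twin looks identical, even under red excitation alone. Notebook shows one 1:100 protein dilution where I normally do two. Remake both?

Yes, remake both. A missed 1:100 step leaves the protein 100 times too concentrated, say 5 nM instead of 50 pM, so the bursts merge into a wall. The identical no-inhibitor sample rules out the inhibitor as the main source, and the signal under red excitation fits excess labelled protein.

- To confirm it in a minute, dilute a little of the control 1:100 and measure it in a fresh well. Separate bursts should return at a few per second.
- Remake the pair from one intermediate dilution, with matched solvent, in low-binding tubes. Use new wells or coverslips, because adsorbed protein will leach from the old ones.
- If protein is scarce and the samples are fresh, you can rescue them by adding 5 µL of each to 495 µL of its own buffer. Include inhibitor at full concentration for the inhibitor sample and matching solvent for the control, or you will dilute those too.

If the test dilution is still crowded but the count rate has dropped, dilute further and recheck the stock concentration and free dye content. If the rate barely changes, measure buffer alone on a clean coverslip, and replace the buffer if it is bright. Keep the shutter closed on the concentrated samples meanwhile, to spare the detectors.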